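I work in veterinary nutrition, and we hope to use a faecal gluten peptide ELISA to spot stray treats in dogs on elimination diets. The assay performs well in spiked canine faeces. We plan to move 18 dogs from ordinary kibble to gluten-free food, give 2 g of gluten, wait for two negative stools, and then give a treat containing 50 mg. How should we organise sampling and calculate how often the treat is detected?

Change the dose order and the waiting rule first. In people, peptides from a gram-sized dose can reappear after days of negative stools, a week or more after ingestion, at levels like those from 50 mg. If dogs behave similarly, your schedule would credit the treat with old gluten.

1. Give the treat first, and allow about four days before the 2 g. Wheat-based kibble counts as a large dose too, so begin with well over a week of gluten-free feeding and also require negative stools. Two weeks is cautious but untested.

2. Collect every bowel movement, homogenise it, and assay at least two aliquots. Urine testing, if validated for dogs, can flag fresh scavenging, although it may miss small amounts.

3. Calculate the time from every earlier dose to each positive. Start with windows of 0.5–3 days for 50 mg and 0.5 to at least 8 days for 2 g. These rest on sparse human evidence with capsules, so check them by following some dogs after a single dose.

4. Assign a positive only if it lies in exactly one window. When a dose's only positives lie in two, enter "indeterminate, possible carryover", even if negatives came between. Explain that the timing fits the new dose but late excretion cannot be excluded.

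5. Present the detection rate twice, counting indeterminate dogs as detected and then as undetected. If windows overlap in every dog, say that the design cannot isolate the later dose.

6. If the 2 g must come first, include dogs that get no treat, with the same sampling times and negative-stool rule. Call their positive fraction c and the treated dogs' fraction q. Assuming independence, true detection is p = (q − c)/(1 − c). This corrects the group's rate without identifying the source in any one dog.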